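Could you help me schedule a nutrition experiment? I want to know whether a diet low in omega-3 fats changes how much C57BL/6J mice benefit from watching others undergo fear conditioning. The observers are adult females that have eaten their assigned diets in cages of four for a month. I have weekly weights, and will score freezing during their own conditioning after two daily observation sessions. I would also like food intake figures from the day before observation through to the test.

The natural first move is to cage each mouse alone and weigh her food. Avoid that here, because isolation beginning only 24 hours before observation weakens later fear acquisition in this strain. Isolating both diet groups equally could still shrink the benefit you hope to compare.

Record intake per cage, and collect individual figures after behavioral testing. Move each intact group to a clean cage a day ahead. Prime observers with five minutes in the chamber and one unsignaled shock (0.5 mA, two seconds). On both days, let them watch two demonstrators receive ten tone–shock pairings, and return them to their familiar cagemates for the intervening night. After the second session, allow about 15 minutes alone, then give five tones and five pairings.

For trials 7–10, calculate percent freezing as 100 × preshock seconds immobile / 28. Compare diets on the gain over identically housed and primed controls whose demonstrators heard only tones, accounting for cage.

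Support for this housing rule is slim and comes from young mice, so confirm the gain in a pilot with your adults.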